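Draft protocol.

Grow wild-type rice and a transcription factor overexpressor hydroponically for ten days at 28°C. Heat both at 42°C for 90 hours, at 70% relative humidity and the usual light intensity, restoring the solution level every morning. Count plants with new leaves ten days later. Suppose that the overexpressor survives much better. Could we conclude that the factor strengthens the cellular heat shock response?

Comments. A single endpoint follows a long exposure to air that is both hot and drying. Death counts cannot distinguish two injuries delivered together, and tissue can run short of water whenever evaporation exceeds supply through the roots. The deficit here is about 2.5 kPa, so a factor that only closed stomata could give your result and be assigned the wrong function.

You could claim better survival under these conditions, but no mechanism. In young rice, days of severe heat can dehydrate shoots despite immersed roots. Near-saturated air tends to raise survival even with less leaf cooling, probably by limiting that loss, and so helps separate the explanations.

1. Treat both genotypes at 70% and near 100% humidity, at a duration piloted to leave some survivors.
2. Run three independent experiments with about 50 seedlings per group.
3. Follow leaf relative water content for at least 36 hours.
4. Take a smaller gap in humid air as evidence for water retention.
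5. If a gap remains, examine heat shock protein induction within the first half hour of heating.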